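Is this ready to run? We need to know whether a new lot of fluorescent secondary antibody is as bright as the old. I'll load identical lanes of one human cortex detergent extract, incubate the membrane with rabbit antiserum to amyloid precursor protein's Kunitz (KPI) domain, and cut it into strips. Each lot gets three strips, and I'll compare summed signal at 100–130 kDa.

A broad box can gather several proteins under one name, exaggerating the one you had in mind. Yours may well do so. Anti-KPI can stain a 100 kDa band in cortex that antibodies to secreted APP don't recognise. Anyone measuring APP-KPI should keep to the upper band, and even that can include uncleaved protein.

But this matters only when the conclusion depends on which protein produced the signal. Your strips all carry the same mixture and the same bound rabbit antibody, which is what the secondary detects.

Go ahead as planned. Use both lots at the same concentration, scan the strips together below saturation, and apply one box size throughout. The ratio of the background-subtracted means will tell you how the lots compare.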